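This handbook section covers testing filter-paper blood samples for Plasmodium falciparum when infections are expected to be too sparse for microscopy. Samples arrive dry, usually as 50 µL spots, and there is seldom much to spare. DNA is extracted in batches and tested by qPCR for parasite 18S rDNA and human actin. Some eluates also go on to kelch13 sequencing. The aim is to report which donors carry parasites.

1. Stop lysis at 65 °C after one hour of shaking, or two hours for the roughly 2 kb kelch13 amplicon. Overnight incubation in guanidine thiocyanate can erase a weak parasite signal while improving actin, making failed extractions resemble true negatives.
2. Make the buffer with 3 M guanidine thiocyanate, 16.7% isopropanol, 2% Triton X-100, 10 mM EDTA, 0.5% mercaptoethanol and 5 mM Tris, at pH 6.0–6.5. Leaving out the alcohol or using guanidine hydrochloride can abolish parasite detection.
3. Bind to silica, wash and elute straight away, because nobody knows exactly when loss begins. If time is short, keep the spots dry until morning.
4. Include a blank to reveal contamination and a low-density positive spot to reveal parasite loss. If the positive fails, withhold the negatives regardless of actin.
5. Compare any modification with the short incubation on at least three low-density spots, in duplicate reactions. Judge by parasite Ct, since host DNA behaves differently. Support for this procedure comes from one laboratory's cultured parasites, so validate it on your field material.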